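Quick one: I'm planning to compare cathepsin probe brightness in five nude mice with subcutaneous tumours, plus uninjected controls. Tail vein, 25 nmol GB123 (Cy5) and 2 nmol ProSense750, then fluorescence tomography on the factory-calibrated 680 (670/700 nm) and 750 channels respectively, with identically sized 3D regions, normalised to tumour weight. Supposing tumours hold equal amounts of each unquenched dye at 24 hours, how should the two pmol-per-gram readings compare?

The scanner converts light into picomoles using the calibration dye for each channel, so equal amounts only read equally if each fluorophore behaves like its channel's standard. ProSense750 is well matched to the 750 channel. Cy5, though, peaks at about 650 nm for excitation and 670 nm for emission, while your 680 channel is built for dyes some 25–30 nm further red.

That offset sounds small, but cyanine bands are narrow. At 670 nm, Cy5 absorbs at roughly a third of its peak, and at 700 nm you collect only the shoulder of its emission. The factory calibration will interpret that weaker light as less dye. The loss affects only GB123, in the same direction in every mouse, so identical regions and weight normalisation won't cancel it. Uninjected controls only deal with background.

To fix it, scan known amounts of Cy5 and fully activated ProSense750 in a tissue-like phantom and derive a conversion factor for each. You could also use a version of the probe carrying a dye matched to the channel.

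As planned, expect GB123 to read substantially fewer pmol per gram than ProSense750, probably by severalfold as a rough estimate, even though the tumours hold equal amounts of the two dyes.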